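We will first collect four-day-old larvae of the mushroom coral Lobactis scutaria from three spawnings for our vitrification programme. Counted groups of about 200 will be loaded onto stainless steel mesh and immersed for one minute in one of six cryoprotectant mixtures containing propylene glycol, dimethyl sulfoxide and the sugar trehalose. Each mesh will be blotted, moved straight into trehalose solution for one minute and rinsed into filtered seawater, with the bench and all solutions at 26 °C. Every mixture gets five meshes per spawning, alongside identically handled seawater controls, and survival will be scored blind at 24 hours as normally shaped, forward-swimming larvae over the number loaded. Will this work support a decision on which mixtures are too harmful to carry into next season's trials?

Propylene glycol and dimethyl sulfoxide enter cells, but they also draw water out before they equilibrate, and trehalose adds to that pull because it stays outside. Our larvae will therefore face shrinkage and later swelling as well as chemical toxicity. That would confuse a study of mechanism, but we are asking which mixtures larvae can tolerate during loading and unloading, so osmotic injury belongs in the result. The trehalose bath limits swelling as the permeating agents leave, and identically handled controls show what the common steps cost.

The mesh could scrape or retain larvae, and blotting could dry them. Those losses count as deaths because we divide by the number loaded, but the controls pass through the same handling. Might shrunken larvae slip through more easily? Even losing a third of their volume reduces their width by only about 13%, so a mesh that holds them securely should still do so. Viscous mixtures will leave a somewhat thicker film, but immediate transfer dilutes it, and a couple of minutes on stainless steel offers little opportunity for metal exposure.

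Holding everything at 26 °C makes the agents penetrate and act faster than they would in the cold. However, it is a normal temperature for this coral, avoids chilling injury and treats all six mixtures alike. The cryoprotectants might also stun cilia temporarily, but 24 hours allows recovery, while badly damaged larvae have time to deform or disintegrate. Counting against the number loaded means that those which vanish cannot flatter a harsh mixture. With five meshes in each of three spawnings, we can also see whether large differences repeat across batches.

Yes, I am confident that this work can identify the mixtures that are too harmful to carry forward under this exposure. Whether the remaining ones vitrify and protect larvae through warming is the question for next season, and we should go ahead as planned.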